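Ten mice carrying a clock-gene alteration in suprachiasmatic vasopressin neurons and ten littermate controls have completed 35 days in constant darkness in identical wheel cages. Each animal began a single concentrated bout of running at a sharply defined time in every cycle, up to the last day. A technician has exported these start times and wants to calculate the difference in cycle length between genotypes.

Suppose a clock with period τ triggers running once per cycle. Onset n, measured in elapsed hours, then occurs at

tₙ = a + nτ + eₙ,

where a is the starting phase and eₙ is timing noise. Minimizing the summed squared errors gives

τ = Σ(n − n̄)(tₙ − t̄) / Σ(n − n̄)²,

with bars denoting means.

This derivation requires a rhythm lasting throughout the record. That can fail when vasopressin neurons lack Bmal1: weak home-cage rhythms usually survive, but running mostly turns arrhythmic after 10–20 days of darkness. Wheels offer no assured rescue, and such animals need separate early and late scoring within one assay. Laboratories disagree on this pattern, so check the final week of your own records.

Here, sharp onsets continue through day 35 in every mouse, so the requirement is met. Fit one line per animal, average the slopes by genotype, and report the difference with its confidence interval. For rhythms this robust, motion sensors should give much the same difference, and the wheel data suffice.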